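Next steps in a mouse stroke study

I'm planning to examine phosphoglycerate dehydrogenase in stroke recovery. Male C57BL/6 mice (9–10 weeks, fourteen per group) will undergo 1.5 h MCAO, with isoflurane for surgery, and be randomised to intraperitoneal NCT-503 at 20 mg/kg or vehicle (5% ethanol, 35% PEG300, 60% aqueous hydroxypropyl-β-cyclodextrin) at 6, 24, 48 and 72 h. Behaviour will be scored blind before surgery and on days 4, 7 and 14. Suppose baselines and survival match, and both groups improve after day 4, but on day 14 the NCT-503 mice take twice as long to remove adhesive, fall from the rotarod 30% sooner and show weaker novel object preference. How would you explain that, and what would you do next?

Matched baselines and survival make unequal starting ability or selective loss unlikely. Could the treatment simply make mice perform badly, regardless of stroke? Both groups receive the solvent, and NCT-503 has a half-life of a few hours, so sedation or malaise should be long gone eleven days after the last dose.

Phosphoglycerate dehydrogenase starts serine synthesis, which in the brain occurs mainly in astrocytes. Serine supplies glutathione precursors, membrane lipids and D-serine for NMDA receptor-dependent plasticity. Restricting it during the first three days could increase secondary injury or weaken early repair, leaving lasting deficits even as both groups improve.

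The likeliest explanation is therefore that early enzyme activity supports sensorimotor and cognitive recovery. Next, compare infarct volume, neuronal survival, astrocyte responses and inflammation on days 4 and 14 to separate greater damage from poorer repair. Confirm reduced brain serine synthesis during dosing with labelled glucose, then test whether L-serine rescues the deficits and astrocyte-specific knockdown reproduces them.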